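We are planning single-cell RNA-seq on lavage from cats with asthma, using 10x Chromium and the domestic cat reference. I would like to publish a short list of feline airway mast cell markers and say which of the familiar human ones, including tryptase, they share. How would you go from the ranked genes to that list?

Find the cluster by MS4A2 and FCER1A, and check proteins before declaring any marker absent. In horse lavage, at least one annotation yields a top mast cell marker called RET that is probably tryptase. Cats may have no such problem, and this approach is only a reasonable first try in them.

If tryptase seems missing, align the proteins of surprising top genes with human NP_003285.2 and NP_077078.5. Look for a close match of roughly 275 residues retaining the His-Asp-Ser triad. List any such mast cell gene as tryptase, with its annotated symbol in parentheses.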